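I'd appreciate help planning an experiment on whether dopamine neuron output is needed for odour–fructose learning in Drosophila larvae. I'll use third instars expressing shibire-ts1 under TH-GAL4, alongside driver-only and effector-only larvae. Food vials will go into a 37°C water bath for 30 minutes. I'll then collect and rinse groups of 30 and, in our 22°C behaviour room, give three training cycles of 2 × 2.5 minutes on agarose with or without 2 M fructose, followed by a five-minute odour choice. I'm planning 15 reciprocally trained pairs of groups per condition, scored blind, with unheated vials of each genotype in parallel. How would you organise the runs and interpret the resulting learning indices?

Move the heating into the training period, because as planned you will probably see learning in every genotype whether or not these neurons matter.

My first concern would be an incomplete block, and here it is likely to be largely absent. Shibire-ts1 blocks transmission only while warm, at roughly 30°C or above, and recovers within minutes of cooling. Larvae cool within seconds of rinsing, so collection and 15 minutes of training at 22°C leave ample time for recovery.

Prewarm larvae briefly, train on plates measured at about 32–33°C, and test at 22°C. Interleave all three genotypes daily at both training temperatures, keep your blinding and 15 pairs, and check odour and fructose preferences after matching heat treatment.

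Calculate each index as half the difference in preference between reciprocal groups. A heat-dependent drop exceeding that in both parental controls would support a requirement during acquisition. Normal learning would not exclude dopamine, since TH-GAL4 misses most of the reward-signalling pPAM neurons, so add R58E02-GAL4 to cover those.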